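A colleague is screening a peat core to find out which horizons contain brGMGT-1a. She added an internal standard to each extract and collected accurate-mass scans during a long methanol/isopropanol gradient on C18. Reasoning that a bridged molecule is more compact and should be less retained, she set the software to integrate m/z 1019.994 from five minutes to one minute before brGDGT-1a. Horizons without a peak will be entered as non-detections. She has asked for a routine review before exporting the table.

**Review**

The window needs to move before anything is exported. On this type of separation, the best starting expectation is that brGMGT-1a closely follows brGDGT-1a. The compactness argument fits isoprenoid GMGTs, which do run ahead of their unbridged counterparts, but it fails for this branched pair, for reasons that are not established. The present settings could label a horizon empty even when the lipid is plentiful.

The work should proceed as follows.

1. Find brGDGT-1a at m/z 1022.010 in each file, and measure retention from its apex.
2. Display m/z 1019.994 over the next minute, taking in the tail of brGDGT-1a. Look for a pair of maxima about 0.4 and 0.7 minutes after the apex. Afterwards, check the remaining chromatogram for other candidates.
3. Narrow the mass tolerance to about 3 ppm. The lipids may overlap, and only about 9 ppm separates brGDGT-1a from the second carbon-13 isotope peak of brGMGT-1a.
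4. Obtain MS/MS for all candidates. The ring in brGDGT-1b gives it exactly the target's formula, so even a well-placed peak of the right mass needs confirmation. Unbridged compounds shed an entire alkyl chain easily, whereas bridged ones resist doing so.
5. Analyse a characterised extract containing brGMGTs in both normal and reversed phase. Compare the distributions to test the assignments, and record the offsets on this gradient.
6. Integrate both peaks once confirmed, summing [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ where present. Divide by the internal standard area. The peaks are presumably isomers, but should not be given normal-phase isomer names.

The reference run matters here because the expected offsets derive from marine particles and one chromatographic method. Peat may contain different isomers, with different spacing or splitting. The finished table can compare horizons, but true ratios between lipids require response factors. Any more highly methylated brGMGTs will need their own verification.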